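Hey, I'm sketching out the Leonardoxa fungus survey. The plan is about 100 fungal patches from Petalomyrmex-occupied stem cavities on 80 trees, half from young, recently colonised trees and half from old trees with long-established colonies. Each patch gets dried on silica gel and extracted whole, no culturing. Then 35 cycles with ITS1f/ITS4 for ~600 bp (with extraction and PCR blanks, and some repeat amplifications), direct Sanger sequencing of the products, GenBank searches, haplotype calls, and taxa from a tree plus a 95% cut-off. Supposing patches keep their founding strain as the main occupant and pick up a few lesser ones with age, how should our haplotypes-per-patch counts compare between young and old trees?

Let's start with what a Sanger trace measures: the summed signal from all the amplified templates, with the tallest peak called at each position. A variant generally needs roughly 15 to 25% of the product to stand out from background.

Now we draw a young patch containing only its founder, and an old one with, say, 85% founder and three newcomers at 5% each. Both give the founder's sequence, exactly as if no newcomers had arrived. Blanks stay clean and repeat amplifications agree, so neither warns us.

Could a newcomer amplify well enough to show? Sometimes, but we would then get double peaks, or an unreadable stretch after an ITS insertion or deletion. We could not reliably resolve that into several haplotypes, and discarding those traces would remove the very patches we care about.

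So we should expect essentially one called haplotype per patch in both young and old trees, perhaps with more messy traces from old ones, even though old patches really are richer. The plan can survey dominant strains across trees. To compare diversity within patches, we need deep amplicon sequencing of the same extracts, or many sequenced clones per patch, allowing for PCR errors and ITS variation within a genome.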